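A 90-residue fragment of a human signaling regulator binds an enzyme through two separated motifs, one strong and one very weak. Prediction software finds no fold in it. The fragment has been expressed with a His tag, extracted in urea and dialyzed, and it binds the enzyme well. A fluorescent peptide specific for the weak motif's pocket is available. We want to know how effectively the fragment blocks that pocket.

Start with how binding comes about. The anchor attaches with dissociation constant A. The tethered weak motif then moves in and out of its pocket, with an in-to-out ratio J. Overall binding counts both states, so in this simple model its dissociation constant is A/(1 + J). Pocket competition counts only the inserted state, giving a constant of roughly A/J at low fragment concentrations.

J depends on positioning, which may require local structure even without a predicted fold. If urea disrupts that structure and dialysis fails to restore it, J falls. The overall constant can rise only as far as A, whereas competition keeps worsening. Good binding can therefore conceal most of the damage, and the procedure follows from this.

1. Protect J by purifying natively. Use cold lysozyme lysis, and exclude urea, guanidine and heat through to storage.

2. Prepare a weak-motif deletion, which estimates A, and an inactive-anchor control in the same way.

3. Measure overall affinities without washing, which would overweight dissociation rates.

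4. Determine the probe's Kd for each enzyme batch, then titrate the fragment into fixed enzyme and probe while reading fluorescence polarization.

5. Let P, L and C be total enzyme, probe and fragment. If probe brightness is unchanged by binding, anisotropy r gives bound probe as B = L × (r − r_free)/(r_bound − r_free). The probe equilibrium gives free enzyme, R = Kd × B/(L − B). Conservation gives bound fragment, X = P − B − R. Hence the competition constant is Kc = R × (C − X)/X.

6. Compare the constants. With large J, Kc approaches the overall constant and the deletion binds much more weakly. Lost positioning raises Kc disproportionately, while inactive protein weakens everything similarly.

7. Accept the urea batch only if it competes like native material and its intact mass excludes a missing motif.

The supporting evidence covers one protein pair, with the structure inferred, so this last comparison is how you learn whether your fragment is affected.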